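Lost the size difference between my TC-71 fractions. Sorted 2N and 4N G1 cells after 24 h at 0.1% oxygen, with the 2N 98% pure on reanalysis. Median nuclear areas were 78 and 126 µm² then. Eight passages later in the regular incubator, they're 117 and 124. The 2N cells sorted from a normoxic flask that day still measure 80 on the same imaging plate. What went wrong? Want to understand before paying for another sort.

Most likely your sort was fine and the hypoxic 2N culture has become largely tetraploid since. The 4N cells held their size, and the normoxic control argues against imaging error or ordinary culture drift.

My first suspect is a delayed effect of the hypoxia. Cells that sort as 2N can develop enlarged nuclei over later passages in normal oxygen, possibly through failed cytokinesis, so an identical sort could end the same way. Next is overgrowth by residual 4N cells. Going from 2% to a clear majority in eight passages takes nearly a twofold advantage per passage, which is steep, but plausible if few hypoxic 2N cells resumed dividing. A flask swap or carryover from the 4N culture would look the same, and STR profiling is unlikely to catch it. Finally, stressed or senescent diploid cells can have large nuclei, though that is unlikely if they are growing well.

Size alone doesn't prove ploidy, so run all three cultures on an analyzer first. Fix in cold 70% ethanol, stain with 50 µg/mL propidium iodide plus 100 µg/mL RNase A, and gate out doublets. Include a tube of suspect cells mixed with normoxic 2N cells before staining. A G1 peak at 4N with G2/M at 8N confirms cycling tetraploids. If G1 is still at 2N, you don't need another sort, so re-image at matched density and check EdU incorporation.

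If they are tetraploid, look at any early vials, images and split records. A slow start followed by a steadily expanding large population fits overgrowth, many binucleates suggest failed division, and a jump within one passage suggests a mix-up. You can also mix 5% 4N cells into a spare normoxic 2N culture and follow it for four passages. Rapid takeover would show that a growth advantage is enough.

Next time, allow 48 to 72 hours of recovery if your design permits, sort the 2N fraction twice, and deposit single cells into a few 96-well plates as a fallback. These steps give a cleaner start but don't erase the exposure. Verified diploid clones that turn tetraploid would demonstrate new doubling, a finding worth pursuing. Freeze early, check ploidy every other passage and at use, and run assays as early as possible, within three or four passages. Keep passage-matched normoxic 2N cells as your reference, since comparing only the hypoxic fractions hides any change they share.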